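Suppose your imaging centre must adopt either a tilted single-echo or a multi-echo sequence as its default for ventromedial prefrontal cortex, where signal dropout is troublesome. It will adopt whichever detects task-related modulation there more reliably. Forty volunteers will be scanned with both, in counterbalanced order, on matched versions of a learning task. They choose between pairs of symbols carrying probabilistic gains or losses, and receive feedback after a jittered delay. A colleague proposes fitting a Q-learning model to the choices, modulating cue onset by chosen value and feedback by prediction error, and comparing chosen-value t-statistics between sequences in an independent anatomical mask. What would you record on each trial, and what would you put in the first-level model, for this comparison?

Each of the forty volunteers supplies both sequences on matched tasks, and the centre wants to know which detects modulation more reliably. Chosen value is a sensible probe for ventromedial prefrontal cortex, so your colleague's model is the obvious candidate.

If that model led us to the wrong default, what would have happened? One tempting explanation is that chosen value was standing in for something else. As people learn, they grow more confident and respond faster, and this region may follow either change. We might then want confidence ratings and competing regressors.

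But consider what the decision requires. A response driven by confidence is still a task-related signal in the tissue we need to image, and it should be present under both sequences. Separating it from value would matter for a claim about what the region computes. Here, ratings would lengthen trials, and correlated regressors would remove shared variance, weakening the comparison.

A more relevant explanation is that one session offered less signal to detect, because learning was poorer or values varied less. Matched versions and counterbalancing make a systematic imbalance unlikely. Jitter helps separate cue from feedback, and the independent mask avoids favouring either sequence, provided voxels with dropout stay in it. Finally, different sampling rates or denoising could inflate one set of t-statistics through mishandled autocorrelation. That deserves attention because it would not average away across volunteers.

I would keep your colleague's design. Record the symbols, gain or loss condition, choice, response time, outcome, and cue and feedback onsets. Model cue onset modulated by chosen value and feedback modulated by prediction error, with the usual motion and missed-trial regressors, identically for both sequences. Then compare mean chosen-value t-statistics within participants across the same mask. My one check would be that residual autocorrelation is adequately removed under each sequence. I am fairly confident this gives a fair comparison, without establishing that the signal represents value itself.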